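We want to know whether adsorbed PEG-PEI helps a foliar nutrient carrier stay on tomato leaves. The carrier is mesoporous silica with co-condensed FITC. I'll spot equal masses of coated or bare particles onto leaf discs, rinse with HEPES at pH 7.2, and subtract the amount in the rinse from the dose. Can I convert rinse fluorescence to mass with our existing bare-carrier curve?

That curve would exaggerate how well the coated carrier sticks. Coating dims these particles roughly 5 to 20 times in your buffer, so most of what washed off would go uncounted.

Measure each carrier's brightness, and serially dilute each dosing suspension in rinse from untreated leaves. Add one volume of 10 M NaOH to nine of every sample, standard and blank, rock overnight, and read together at 490 nm excitation and 520 nm emission. Calculate (signal − blank)/slope with that carrier's own slope, multiply by rinse volume, and subtract from the dose.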